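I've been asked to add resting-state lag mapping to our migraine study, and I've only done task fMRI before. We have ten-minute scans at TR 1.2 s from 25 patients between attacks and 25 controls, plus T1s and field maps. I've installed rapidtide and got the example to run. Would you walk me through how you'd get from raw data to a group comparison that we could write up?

I'd run fMRIPrep, then rapidtide on each person, then compare the delay maps by permutation testing. These maps mix local haemodynamic response timing with relative blood arrival, so frame the study as vascular timing. Choose one primary outcome beforehand, such as the interquartile range of grey matter lags.

Run fMRIPrep with field map and slice timing correction, and MNI output at 2 mm. Skip global signal regression, CompCor and ICA denoising, which remove the signal you need. Set exclusions in advance, for example mean framewise displacement above 0.3 mm, and drop any non-steady-state volumes.

In rapidtide, start with the 0.009 to 0.15 Hz band, a search range of -5 to 10 s, three refinement passes, despeckling, motion regression and Gaussian smoothing with a sigma of about 2 to 3 mm. Take the initial regressor from grey matter. Your TR is fine, because lags are interpolated between samples. Try five people blind to group, then freeze the settings and software version.

Inspect everyone's maxtime (delay) and maxcorr (correlation strength) maps. White matter and venous sinuses should be later than most cortex. If lags pile up at the search limits, widen the range, and if maps are speckled, check motion and smooth more. Split-half agreement is a useful reliability figure for the paper.

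Subtract each person's median grey matter lag, since zero is arbitrary. Test your primary outcome with a linear model including group, age, sex and motion. For maps, use FSL randomise with the same design, 5,000 permutations and TFCE with familywise correction, in voxels with good fits across participants. Don't let failed fits enter as zeros. If coverage is patchy, use arterial territory medians instead, and compare maxcorr between groups, since weaker signal can masquerade as altered timing.

Write up any group difference as altered haemodynamic timing. In healthy cortex, a late region may mainly have a slower local response, like the regional variation in HRF you know from task fMRI. That isn't settled and may differ in migraine, and lag alone can't separate response from arrival, so check with multi-delay ASL before claiming delayed blood delivery.

Report aura status, medication, caffeine and time from the nearest attack, including any in the following 72 hours if diaries exist. With 25 per group you can reliably detect only large effects, around 0.8 standard deviations, so give confidence intervals and treat subgroups as exploratory.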